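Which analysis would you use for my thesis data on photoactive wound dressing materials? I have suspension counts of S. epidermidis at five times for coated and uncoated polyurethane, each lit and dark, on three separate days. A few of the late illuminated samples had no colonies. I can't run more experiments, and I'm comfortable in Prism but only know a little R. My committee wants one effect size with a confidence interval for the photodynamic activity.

I'd report the extra log reduction caused by coating and light together, calculated separately for each day. This removes the effects of light alone and dark toxicity, and you can do it all in Prism.

1. Convert counts to log10 CFU/mL and average any technical replicates within each day.
2. Choose one time, preferably the one specified in your protocol. Otherwise, use the latest at which every sample had colonies, and say that you chose it afterwards.
3. For each day, calculate (coated dark minus coated lit) minus (uncoated dark minus uncoated lit).
4. Enter the three values in a Column table and run a one-sample t test against zero. The mean and its 95% confidence interval are your result.

The interval will be wide, at 4.30 standard errors either side, because you have three independent experiments. Counting plates as replicates would make it falsely narrow.

If your chosen time includes empty coated, lit plates, substitute the detection limit (one colony in the volume plated) and call the effect a conservative estimate with an approximate interval. Censored regression in R is the alternative if many are empty, but three days give it little to work with.

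Show the full time course alongside, with individual days plotted and empty plates as open symbols at the detection limit.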